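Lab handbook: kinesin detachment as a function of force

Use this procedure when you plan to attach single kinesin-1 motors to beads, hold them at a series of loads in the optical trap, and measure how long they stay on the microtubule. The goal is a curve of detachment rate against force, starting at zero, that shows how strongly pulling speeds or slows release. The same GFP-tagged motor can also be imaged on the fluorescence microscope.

1. Plan two measurements for the zero-force point, one with the motor alone and one with an untrapped bead. An unanchored cargo can matter: with 3 kb DNA trailing freely, at least one truncated kinesin-1 runs approximately half as long again as it does alone, with the exact increase still in doubt. Whether beads do likewise needs checking.
2. Label the beads in a second color, and film bead-carrying and bare GFP motors together with the trap off. Sharing movies keeps buffer, tracks and imaging the same. Keep motors sparse on the beads, because multiple motors would prolong runs.
3. Leave room for longer runs. Start with microtubules, recording times and illumination that could capture a doubled mean, but do not adopt the DNA factor as a bead correction.
4. Record about three independent chambers and score the two classes separately. Use fits that account for the same minimum duration, since a bright bead makes brief events easier to see and unequal cutoffs can distort the comparison.
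5. Bootstrap the bead-to-bare ratio of fitted means. Gather more runs if the interval is broad. Use one reference if it is tight around 1, and retain both if they differ.
6. Measure every loaded point directly, without rescaling it by that ratio. Behavior under load depends on the motor. On anchored DNA at an estimated 1 pN or so, kinesin-1 outlasts its bare runs, whereas at least one kinesin-3 releases much earlier than it does alone. State your slip detection limit, because small backward slips can be missed.
7. Convert each mean duration to a rate, k = 1/mean. Calculate both k(F)/k(bare) and k(F)/k(free bead). With only one denominator, an effect of carrying the bead could be credited to force.

Unless step 5 shows a match, plot both zero-force points and report the fold change at every load against each.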